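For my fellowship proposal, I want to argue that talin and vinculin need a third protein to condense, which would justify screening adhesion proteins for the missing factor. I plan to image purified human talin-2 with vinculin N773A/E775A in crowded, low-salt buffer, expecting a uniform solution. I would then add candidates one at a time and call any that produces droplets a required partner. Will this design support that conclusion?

It will not, because my baseline could mislead me. Talin-2 already forms droplets in such buffer with full-length vinculin disrupted at both head–tail contacts, with no third protein. Disrupting one is insufficient, and N773A/E775A targets only one, so it will probably stay clear. A hit might simply activate one of my proteins.

I will add K944Q, R945Q and K1061Q to my mutant and test that first, at matched salt, against wild type and the five-mutation protein plus A50I. I will rewrite the aim as a search for factors that promote condensation, and drop the claim that one is required.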